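To make E. coli import benzoate and attach it to coenzyme A, one clones a transporter and an activating enzyme together. I read that the pair can be unclonable even without inducer. Leaky expression, fed by traces in the medium, probably ties up the cell's small stock of that essential cofactor.

Likewise, Pichia yeast that strongly secrete a protein under methanol control can give fully dark colony blots without methanol. A trickle of protein probably builds up on the membrane and saturates the stain.

Both times, "off" seems to leave a remainder that the surroundings enlarge.

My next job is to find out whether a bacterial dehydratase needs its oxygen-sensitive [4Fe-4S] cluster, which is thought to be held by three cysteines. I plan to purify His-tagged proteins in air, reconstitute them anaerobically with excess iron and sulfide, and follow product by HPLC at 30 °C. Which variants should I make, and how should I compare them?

Changing one cysteine would impair the site without removing it, and an impaired part can do plenty in generous conditions. The two surviving ligands are my leaky promoter, and the reconstitution mixture is my rich medium. If the site refilled, I might call the activity cluster-independent.

That is only a suspicion, since one substitution does kill many such enzymes. But a sulfur insertase missing one of three ligands regains almost normal absorbance and has about two-thirds of its activity, probably through refilling. So I cannot rely on a single variant as my negative. I will make all three singles, the three doubles and the triple, and compare A410/A280 with wild type straight after purification and again after identical reconstitution and desalting. I will look for stepwise loss of activity, with the triple, if folded, as my candidate zero.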